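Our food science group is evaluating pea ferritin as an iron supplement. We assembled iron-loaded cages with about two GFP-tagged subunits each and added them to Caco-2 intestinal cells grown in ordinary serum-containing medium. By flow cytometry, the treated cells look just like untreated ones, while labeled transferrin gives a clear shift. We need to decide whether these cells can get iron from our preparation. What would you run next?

The usual approach treats cell fluorescence as a measure of delivery, but it follows the protein, and you care about the iron. Calculate tags divided by iron atoms for each carrier. With two tags and, say, 2,000 atoms, your ferritin has roughly a thousandth of transferrin's label per atom. Exposed GFP could also interfere with binding. Your flat signal is inconclusive.

Give the cells an iron deficit and see whether untagged pea ferritin corrects it. Pretreat with a mild dose of chelator, wash thoroughly, and verify that viability and endocytosis remain normal. Work without serum to remove its transferrin, and check for any the cells secrete.

Set up wells with loaded ferritin, empty ferritin, heat-denatured loaded ferritin, ferric ammonium citrate, and buffer, matching iron doses where applicable. After about a day, measure TFRC mRNA, which declines when cells gain usable iron.

Because intestinal cells absorb free iron, also test the protein-free filtrate of ferritin incubated in medium. A response to loaded cages that neither filtrate nor empty cages reproduce supports ferritin as the source. It does not show that cages enter intact.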